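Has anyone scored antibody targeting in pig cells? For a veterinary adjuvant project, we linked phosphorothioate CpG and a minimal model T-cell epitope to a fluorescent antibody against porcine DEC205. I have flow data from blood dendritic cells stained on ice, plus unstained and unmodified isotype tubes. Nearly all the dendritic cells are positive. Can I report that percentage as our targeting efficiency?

That percentage counts cells bound by any part of your molecule. Phosphorothioate CpG can stick well enough to make an irrelevant antibody look targeted, and a minimal epitope can supply another attachment route. Ice does not prevent either.

First, put similar amounts of both cargoes on your isotype. Compare it with your conjugate and the cargo-free antibody on receptor-high and receptor-low cells, across about 0.3–120 nM.

Next, pick a concentration below the plateau. Add competitors 15 minutes ahead, singly and combined: 5 µM non-stimulatory phosphorothioate oligonucleotide, 15 µM free epitope and 100 µg/ml unlabelled antibody. Report the fraction blocked in each population, which is (unblocked − blocked)/(unblocked − background) using median fluorescence. The fractions may not add up to one, since one route can cover for another.

The peptide effect is known from a single mouse epitope, so yours may not show it. If it does, try a longer peptide or fused whole antigen, remembering that attached CpG can still bind. Any claim of better immunisation needs uptake and priming measured in pigs against the loaded isotype.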